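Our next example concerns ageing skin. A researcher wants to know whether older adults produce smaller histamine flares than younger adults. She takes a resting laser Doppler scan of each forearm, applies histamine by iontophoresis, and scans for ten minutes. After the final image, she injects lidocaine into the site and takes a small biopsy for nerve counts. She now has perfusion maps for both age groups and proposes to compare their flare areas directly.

Should that lidocaine worry us? Think about when an injection does mislead. Put a tenth of a millilitre of saline into the dermis, and the imager may show some three square centimetres of flare. Include a milligram of furosemide, and the area roughly doubles, even with no itching or whealing. Laboratories disagree about such effects, so confirm them on your own equipment. But whenever you inject a site before challenging it, measure what the injection does alone.

Now look at her order of events. The needle went in after the last scan. It cannot have contributed to any image, so her plan is right.

She sets each site's cutoff two standard deviations above its resting pixel mean. She counts the connected pixels exceeding that cutoff around the histamine site and multiplies by pixel area. Then she takes one value per person, say the average over time and both arms, and reports the difference between age groups with a confidence interval. She has no need for a lidocaine-only site.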